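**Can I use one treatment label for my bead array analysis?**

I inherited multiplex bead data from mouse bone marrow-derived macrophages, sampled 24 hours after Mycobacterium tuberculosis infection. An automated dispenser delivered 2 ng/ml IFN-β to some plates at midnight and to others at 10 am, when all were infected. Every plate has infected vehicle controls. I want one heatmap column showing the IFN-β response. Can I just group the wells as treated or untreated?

**Best answer:** A single column could show little change where two opposite responses have canceled. IFN-β at infection suppresses IL-12p40 and TNF-α, whereas exposure 8–12 hours earlier can enhance them. IL-10 climbs in both cases, so it will not warn you.

Make separate midnight and 10 am columns, plotting log2(treated concentration / same-plate infected control). Expect positive p40 values for midnight and negative ones for 10 am. Evidence for this switch is sparse, so confirm both directions within one run, then in independent repeats, before reporting it.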